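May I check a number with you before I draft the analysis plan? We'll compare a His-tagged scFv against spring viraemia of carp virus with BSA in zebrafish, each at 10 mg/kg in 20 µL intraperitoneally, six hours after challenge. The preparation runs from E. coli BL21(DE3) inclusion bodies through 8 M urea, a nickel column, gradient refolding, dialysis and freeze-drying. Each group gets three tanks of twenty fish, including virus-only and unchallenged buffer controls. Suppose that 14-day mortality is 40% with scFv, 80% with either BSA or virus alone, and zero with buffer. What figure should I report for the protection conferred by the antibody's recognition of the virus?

Let's start with what enters each fish. For an adult of roughly 0.4 g, we inject about 4 µg of protein. Urea, imidazole and leached nickel should be reduced to traces by thorough dialysis, and the His tag is an implausible antiviral at this dose. The needle and the rather large 20 µL volume could provoke inflammation, but BSA fish get both and die at the same rate as virus-only fish.

What BSA doesn't share is the bacterial origin. Urea, nickel chromatography and dialysis don't reliably remove endotoxin, so could we be protecting fish through innate stimulation? If we allow a rough 100 to 10,000 endotoxin units per milligram, we deliver about 0.04 to 4 ng per fish. That could matter in a sensitive mammalian assay, but zebrafish lack the sensitive mammalian TLR4 response to LPS, and deliberate stimulation generally takes micrograms. We are probably short by hundreds of times or more, and we are dosing after infection has begun. Fish do sense peptidoglycan and bacterial nucleic acids, but even 1% contamination supplies only about 40 ng, which is unlikely to halve mortality.

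Refolding and freeze-drying can also leave aggregates. Particulate protein can stimulate fish phagocytes, but we would have only a fraction of 4 µg in a visibly clear solution. The likelier consequence is less active antibody, which would weaken protection.

So we report a relative percent survival of 50%, calculated as 1 − 40/80, alongside the absolute mortality reduction of 40 percentage points, with intervals based on tanks. We should label it protection by the scFv relative to BSA. Provided the reconstituted material binds virus, recognition is the likeliest explanation, and we have no grounds to subtract anything for endotoxin. An identically prepared nonbinding scFv would turn that mechanistic inference into a direct demonstration.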